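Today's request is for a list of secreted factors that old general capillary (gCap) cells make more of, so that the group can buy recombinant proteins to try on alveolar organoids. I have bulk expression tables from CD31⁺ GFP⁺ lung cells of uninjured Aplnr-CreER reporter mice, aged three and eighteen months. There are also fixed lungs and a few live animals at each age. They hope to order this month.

A quick ranking could have us buying proteins made by veins and calling them signals from aging capillaries. Around 4% of the cells this driver labels sit in veins and arteries, possibly more given how easily sections miss small vessels. Nobody has measured the proportion in our tubes. If old lungs release relatively more venous cells, their products will look induced by age.

So my priority is to learn which cells make each candidate. Abundant Gpihbp1 won't tell me, because labeled venules make it too. Nor can I condemn the old samples for high Slc6a2 or Vwf, since gCap cells themselves can raise both by eighteen months.

Here is my order of work.

1. I'll mark the existing tables as gCap-enriched and see whether candidates track Bst1, Amigo2 or Gja5 across animals. That is only a warning sign.
2. At both ages, I'll gate live singlets, remove CD45⁺, EpCAM⁺ and Ter119⁺ events, and take CD31⁺ GFP⁺ cells as the parent.
3. I'll try dropping CD157⁺ cells and keeping the Kit-high ones, with fluorescence-minus-one controls setting the cutoffs. Neither antibody is established for this purpose, so I'll save parent and rejected cells for comparison.
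4. I'll check that the kept cells retain Aplnr and Kit while losing arterial Gja5 and several venous transcripts, including Amigo2. Slc6a2 is useful in the young mice. Bst1 encodes CD157, so its loss isn't independent evidence.
5. I'll make the gates stricter until those markers plateau or I run short of cells.
6. I'll locate Slc6a2, Vwf and the leading candidates by in situ hybridization in lungs of each age.

A factor goes on the order if its increase survives the validated sort and it appears in capillaries. If the fractions won't separate, I'll ask for single-cell sequencing and compare ages within the gCap cluster.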